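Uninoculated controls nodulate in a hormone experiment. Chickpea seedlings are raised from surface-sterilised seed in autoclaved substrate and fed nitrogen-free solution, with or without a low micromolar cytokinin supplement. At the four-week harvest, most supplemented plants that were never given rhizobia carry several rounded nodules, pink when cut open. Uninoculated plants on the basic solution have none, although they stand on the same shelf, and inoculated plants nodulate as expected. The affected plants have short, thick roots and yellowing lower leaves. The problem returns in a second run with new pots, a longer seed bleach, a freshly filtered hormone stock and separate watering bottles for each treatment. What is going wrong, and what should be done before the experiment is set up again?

These are most likely pseudonodules induced by the cytokinin, which can start nodule development without rhizobia. They follow the hormone despite your clean-up, the short, thick roots show a strong dose, and the yellow leaves suggest little fixation. Chickpea pseudonodules can develop pink centres as they mature, so colour at four weeks does not prove infection.

Contamination is less likely, since the neighbouring controls stay clean, but check before repeating anything. Use nodules from inoculated, hormone-free plants as positive controls.

- Section about ten of each, including pink ones, and stain with 0.05% toluidine blue at pH 4.4. True nodules have large central cells packed with dark purple bacteroids, while pseudonodules have smaller cells with unstained interiors. Both can have peripheral vascular bundles.
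- Surface-sterilise others, crush them and streak on yeast mannitol agar for 7 to 10 days at 28 °C. Plate the feed too. Other bacteria may grow, so test whether isolates nodulate sterile, hormone-free seedlings.
- If the results are unclear, use nodC PCR or acetylene reduction, including a no-acetylene control because cytokinin stimulates ethylene production.

If the structures are empty, further sterilising will not help. Run an uninoculated pilot at 0, 0.01, 0.1 and 1 µM plus your current dose to find a level that leaves roots fairly normal. Keep uninoculated controls at every dose in the main experiment, score pseudonodules separately using stained sections, and judge fixation by shoot nitrogen.

If they contain rhizobia, test whatever only the supplemented plants receive, including the diluent and mixing vessel.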